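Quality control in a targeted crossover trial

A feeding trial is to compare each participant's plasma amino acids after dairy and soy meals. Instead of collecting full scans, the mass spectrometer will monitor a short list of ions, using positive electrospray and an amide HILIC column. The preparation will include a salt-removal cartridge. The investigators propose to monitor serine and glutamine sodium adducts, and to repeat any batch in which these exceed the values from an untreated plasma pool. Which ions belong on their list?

The list needs the sodium formate cluster at m/z 226.95, along with [M+H]⁺ and [M+2Na−H]⁺ for every target. Monitoring fewer ions does not alter what happens in the source. After cation-exchange cleanup of human plasma, the cluster is more than ten times smaller, but the adducts of most amino acids eluting later than sodium are larger. The proposed rule would thus fail well-desalted batches.

Include a pool prepared both ways, and compare each ion's absolute area separately. Accept the preparation when the cluster has collapsed and the targets have gained, with no repeats for rising adducts.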